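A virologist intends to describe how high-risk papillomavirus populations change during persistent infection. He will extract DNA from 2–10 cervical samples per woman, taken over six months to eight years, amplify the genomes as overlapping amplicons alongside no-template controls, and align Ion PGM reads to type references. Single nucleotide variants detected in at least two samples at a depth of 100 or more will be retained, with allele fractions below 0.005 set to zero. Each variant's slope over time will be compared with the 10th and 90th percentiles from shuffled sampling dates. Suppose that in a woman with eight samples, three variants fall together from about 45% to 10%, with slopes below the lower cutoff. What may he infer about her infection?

A fall from 45% to 10% must first be weighed against measurement noise. Stochastic amplification can change sequencing depth between samples, but depth alone affects the precision of an allele fraction without systematically lowering it. Even at 100 reads, the sampling error is roughly five percentage points at 45% and three at 10%, far below the 35-point decline. Amplification from only ten or so viral genomes could produce swings of that size, but these would scatter erratically across visits and would seldom form a sustained trend over eight samples. Such scarcity is also unusual in samples that amplify well across the genome. Both fractions lie far above the 0.005 floor and ordinary substitution error.

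The statistical support needs modest interpretation. About one in ten variants with no trend will fall below the lower cutoff, and three variants on the same genome amount to one observation. The persuasive features are therefore the size and consistency of the decline. Shuffling dates also tests only for an association with time. Genetic drift produces correlated frequencies at successive visits and can pass that test, so it cannot establish selection.

He may reasonably infer that the composition of the sampled viral population changed during this persistent infection. Most likely, the three variants mark one lineage that fell from nearly half of the population to about a tenth as other genomes of that type gained share. Linkage is suggested by their parallel trajectories and can be confirmed where reads span more than one site. The decline is relative, so it does not show that viral load fell, and it leaves open whether selection, drift or the changing contributions of separate infected patches caused the shift.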